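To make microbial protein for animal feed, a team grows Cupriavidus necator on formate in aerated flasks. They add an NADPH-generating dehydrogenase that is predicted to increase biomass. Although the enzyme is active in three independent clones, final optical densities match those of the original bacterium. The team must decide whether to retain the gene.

**Why is discarding it premature?** Extra NADPH may worsen formate's oxidative stress, hiding a real advantage.

**What experiment should come first?** Culture both strains with 10 mg/L butylated hydroxytoluene, an antioxidant, or solvent alone. Divide the engineered-to-parent biomass ratio with protection by that ratio without it.

**Which outcome supports retention?** The quotient must exceed one, and the protected engineered strain must outperform the protected parent. Equal improvement means general stress relief. Support comes from one yeast lineage and findings elsewhere vary, so measure reactive oxygen species in this bacterium too.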